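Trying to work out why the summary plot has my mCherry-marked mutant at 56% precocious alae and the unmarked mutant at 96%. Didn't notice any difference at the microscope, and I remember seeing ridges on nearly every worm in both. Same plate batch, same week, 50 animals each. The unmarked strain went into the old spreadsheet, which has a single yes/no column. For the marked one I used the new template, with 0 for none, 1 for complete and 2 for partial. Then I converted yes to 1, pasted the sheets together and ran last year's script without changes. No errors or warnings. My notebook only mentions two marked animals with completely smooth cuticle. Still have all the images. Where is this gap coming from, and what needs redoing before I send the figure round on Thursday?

The gap almost certainly comes from the coding. In the old sheet, 1 means any alae, while in the new one it means complete alae only. If last year's script counts rows equal to 1, it silently treats every partial animal as negative.

Your numbers fit this well. Two smooth animals out of 50 leaves 48 with alae, or 96%, exactly matching the unmarked strain. The plotted 56% is 28 animals, so I'd expect the marked sheet to contain two 0s, twenty-eight 1s and twenty 2s.

Before Thursday, I'd do the following:

- Count the 0s, 1s and 2s in the original marked sheet, and read the line of the script that defines a positive. That should confirm it in five minutes.
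- Leave the raw scores intact and add an "any alae" column, true for yes in the old sheet and for 1 or 2 in the new one.
- Confirm that the old yes included partial alae, using the scoring notes or a few unmarked images with patchy ridges. If it meant complete only, the strains could really differ in coverage, and both need rescoring.
- Rerun the plot and any statistics from the new column, checking that each strain still has 50 animals. Label the axis "animals with any precocious alae" and show the counts.

If the tally isn't 2, 28 and 20, compare the merged sheet with the originals for blanks or shifted rows, then check any disputed animals against their images.

You don't need new worms or new imaging. Rescoring is otherwise only necessary if you want to show complete versus partial alae, because the old yes/no column can't supply that. In that case, shuffle all 100 animals' images and score them blind with the mCherry channel hidden.

Finally, make the script stop on unexpected values, and check any other figure that used the new template with the old script, since it will have the same undercount.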